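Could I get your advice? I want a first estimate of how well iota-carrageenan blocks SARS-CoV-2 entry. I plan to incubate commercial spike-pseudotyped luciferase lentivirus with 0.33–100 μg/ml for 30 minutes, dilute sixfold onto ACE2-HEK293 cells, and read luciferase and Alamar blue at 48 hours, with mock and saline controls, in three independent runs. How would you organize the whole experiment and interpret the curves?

Let me start with the doses. A sixfold dilution turns 0.33–100 μg/ml during preincubation into about 0.055–17 μg/ml on the cells. Could that distort the potency? If binding reverses quickly, the final concentration matters more, and if it persists, the preincubation concentration does. That rescales the axis without changing the curve's shape, so stating both is enough.

I'd use six half-log doses in triplicate wells, with matched saline and a constant virus input within the linear luciferase range. Virus plus saline defines 100%, and mock wells define background. Leave out polybrene, since a polycation would bind the carrageenan. Read Alamar blue before lysis, or on a parallel plate treated identically.

For each run, subtract background, normalize to saline, and fit a four-parameter logistic curve against log concentration. Then take the geometric mean of the three IC50 values and give their range. If the curve never crosses 50%, report a bound.

Falling luciferase with steady Alamar blue indicates inhibition, while doses at which both fall can't be interpreted that way. A VSV-G pseudotype would be useful later if you want to claim spike specificity, but you don't need it for this estimate.

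So run it as planned. I'd expect a dose-dependent drop with little toxicity, and I'd report the midpoint as the IC50 for spike-pseudovirus entry, quoting the preincubation concentration with the sixfold lower final value beside it.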